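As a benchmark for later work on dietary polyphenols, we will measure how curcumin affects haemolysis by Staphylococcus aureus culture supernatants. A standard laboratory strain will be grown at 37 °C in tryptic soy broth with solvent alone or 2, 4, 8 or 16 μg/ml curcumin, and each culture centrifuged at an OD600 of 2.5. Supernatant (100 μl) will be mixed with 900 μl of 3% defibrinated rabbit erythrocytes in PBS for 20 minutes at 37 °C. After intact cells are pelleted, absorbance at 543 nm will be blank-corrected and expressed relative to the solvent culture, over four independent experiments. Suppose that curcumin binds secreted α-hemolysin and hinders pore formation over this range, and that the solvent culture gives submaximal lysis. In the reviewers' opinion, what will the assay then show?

Let's follow the toxin and the curcumin from flask to cuvette. The bacteria secrete α-hemolysin into broth containing curcumin, we spin out the cells, and both travel into the assay in the supernatant. Rabbit erythrocytes are very sensitive to this toxin, and because the solvent control gives submaximal lysis, fewer working pores should mean less released haemoglobin.

Could we simply be making the cultures sick? Our top dose is 16 μg/ml, whereas inhibiting S. aureus growth generally takes curcumin on the order of a hundred μg/ml or more. We also harvest every culture at an OD600 of 2.5, so a modest delay would not leave us with fewer cells. To explain a substantial loss of haemolysis, growth impairment would have to alter toxin output markedly at matched density, which is unlikely at these doses.

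Next we ask whether the inhibitor survives the procedure. Our top dose is about 43 μM, or 4 μM after the tenfold dilution, against toxin probably in the tens of nanomolar or less in the assay. Some curcumin will degrade in broth, and dilution may release some from the toxin, which could soften the effect at the lowest doses. However, we have no washing step, and we are taking inhibition over this range as given, so this is more likely to affect its size than its direction.

Finally, curcumin is coloured, but it absorbs mainly near 425 nm. At no more than 1.6 μg/ml, it contributes almost nothing at 543 nm beside the haemoglobin.

So we expect a dose-dependent fall in A543, with haemolysis dropping below the solvent culture's 100% and lowest at 16 μg/ml. That reflects real inhibition and gives us a suitable benchmark, although this assay alone would not distinguish toxin binding from reduced secretion for an unknown polyphenol.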